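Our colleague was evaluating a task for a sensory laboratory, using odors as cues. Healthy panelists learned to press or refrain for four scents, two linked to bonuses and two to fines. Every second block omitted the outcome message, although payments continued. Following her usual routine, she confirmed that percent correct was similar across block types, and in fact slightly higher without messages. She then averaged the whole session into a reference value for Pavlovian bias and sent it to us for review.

Checking overall accuracy and then pooling is what most analysts would do, but that check misses opposing changes. Without messages, pressing tends to fall mostly for cues that threaten fines. Panelists then miss more required presses and succeed more often at refraining. These shifts largely cancel in total accuracy, or leave a small gain, yet both add to the bias. She should anticipate a score higher by a third or more in the silent blocks. This expectation has only modest support and needs confirming with odors.

We recommend a separate reference value for each block type. She should sum the accuracies for press-for-bonus and refrain-to-avoid-fine, then subtract those for the other two conditions. She can test the difference in a mixed model crossing action, valence, block type and centered block number, with a participant random slope for the action × valence × block type term if it can be fitted.

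Above all, her report should show each scent's change. It should leave the cause open, since both a reduced feeling of control and broader hesitancy about pressing could raise the score.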